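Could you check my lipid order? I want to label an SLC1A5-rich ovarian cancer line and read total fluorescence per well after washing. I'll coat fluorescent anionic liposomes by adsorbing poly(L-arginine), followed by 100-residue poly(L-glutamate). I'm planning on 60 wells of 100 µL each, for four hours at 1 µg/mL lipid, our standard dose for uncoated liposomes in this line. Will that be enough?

Your poly(L-glutamate) is adsorbed over poly(L-arginine), and that settles the dose. The format that causes shortages is a dense coat of chains anchored by their ends, which drops association to around a tenth of the bare level in at least one ovarian cancer line. Nothing in your preparation is grafted. Layering raises association, about tenfold in that same line, and the gain extends to other ovarian cancer lines, varying with SLC1A5 expression.

Layered particles do tend to sit on the cell surface, but you are reading total fluorescence, so those particles count too.

Your 60 wells need 6 mL of labelling medium, which contains 6 µg of lipid. Make 7 mL to allow for pipetting, and calculate the dilution from the lipid concentration of the finished, coated stock. Include your usual untreated cells and particle-treated empty wells for background, then incubate, wash and read as planned.

Order enough for your normal preparation scale and run the plate at 1 µg/mL.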